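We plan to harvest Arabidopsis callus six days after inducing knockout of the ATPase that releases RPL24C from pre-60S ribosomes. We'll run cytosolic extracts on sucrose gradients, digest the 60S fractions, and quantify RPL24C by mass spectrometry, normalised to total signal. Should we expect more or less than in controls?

One abundance figure for a protein with two states makes me ask whether both are counted, because their changes could cancel. An antibody that binds two phosphorylation states, for instance, can miss a drug converting one into the other.

Cancellation requires both states to reach the detector. They do in root imaging, where cytosolic RPL24C-YFP includes free and bound protein and shows an unexplained decline during a block, making YFP-NOG1-1 the better reporter. In your experiment, free RPL24C stays near the top of the gradient and never enters the digest.

Expect more RPL24C in the knockout. Run the comparison as planned, and read enrichment over controls as retention on the particles.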